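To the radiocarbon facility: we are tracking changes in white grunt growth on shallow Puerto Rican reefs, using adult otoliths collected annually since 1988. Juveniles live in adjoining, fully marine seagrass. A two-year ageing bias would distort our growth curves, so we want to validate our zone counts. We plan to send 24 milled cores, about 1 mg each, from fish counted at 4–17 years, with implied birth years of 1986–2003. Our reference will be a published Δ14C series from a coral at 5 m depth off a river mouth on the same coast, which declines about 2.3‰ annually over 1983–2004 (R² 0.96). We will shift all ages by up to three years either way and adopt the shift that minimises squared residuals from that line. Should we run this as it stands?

Let's start with the size of the signal. At 2.3‰ per year, a two-year ageing bias moves our cores only 4.6‰ from the line. Could noise hide that? If we assume 5‰ scatter per core, the mean of 24 has a standard error of about 1‰, or under half a year, so precision looks adequate. A milligram of carbonate holds about 0.12 mg of carbon, which is small but workable for a facility that handles small samples. Our birth years also sit within the reference period, with only the latest needing slight extrapolation when shifted.

Now we should ask what else could move all the cores together. On a straight line, shifting every birth year is exactly equivalent to adding a constant to every Δ14C value. Our fit will therefore read any difference between the coral's water and the juveniles' water as ageing error. More cores won't help, and the R² of 0.96 tells us only that the coral declines steadily.

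Do we have reason to suspect such a difference? The cores formed in shallow, fully marine seagrass, so deep water and estuarine nurseries aren't concerns. The coral, however, grew off a river mouth. Rivers can deliver dissolved carbon depleted in radiocarbon by limestone or old soils, or enriched by recent plant material. We don't know that this coral was affected, but just 5‰ would be enough. If it read that much low, correctly aged fish would appear to have been born about two years earlier, and we would add two years to good counts. An offset could equally conceal a real bias.

So we should not run it as it stands. We should first test the reference with otolith carbonate whose date doesn't depend on our counts, such as the outermost growth milled from small, fast-growing adults collected between 1988 and 2004, pooled within years to reach the mass. If those samples match the coral to within about 2‰, we can use its line, and otherwise we anchor the cores to the dated otolith series. We can be sure the present design cannot separate a water offset from an age bias, although the offset itself remains only a risk.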